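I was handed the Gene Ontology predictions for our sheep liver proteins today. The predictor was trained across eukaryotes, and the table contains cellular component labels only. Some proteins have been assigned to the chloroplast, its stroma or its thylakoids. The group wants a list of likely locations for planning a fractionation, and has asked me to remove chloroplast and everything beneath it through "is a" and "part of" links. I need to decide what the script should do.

Terms curated for a clade sometimes sit beneath, or regulate, a term barred from that clade, as happens with plant genes under animal-centered development terms. There, deleting a branch loses real biology, and I would build upward from experimental annotations. My branch, though, holds only kinds and parts of chloroplasts, and sheep have none. Nothing valid can be lost. I will save the original table, delete the branch as requested, keep each protein's other locations, and mark any protein left without one as unassigned.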